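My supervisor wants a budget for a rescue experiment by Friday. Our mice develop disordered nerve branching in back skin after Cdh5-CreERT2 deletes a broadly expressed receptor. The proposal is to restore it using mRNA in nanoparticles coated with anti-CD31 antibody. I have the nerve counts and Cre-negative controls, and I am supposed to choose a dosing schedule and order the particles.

These particles assume an endothelial defect, but our knockout only implicates Cdh5-expressing cells. Perineurium also expresses VE-cadherin and recombines, and receptor loss there can alter branching. Being CD31-negative, it would go untargeted.

Before ordering, I will check receptor loss in reporter-sorted Krt19-positive, Pecam1-negative cells. If they lose it, I will budget for Krt19-CreERT deletion, comparing branches per labeled nerve with reporter-bearing controls matched for hair stage. Sparse deletion makes a negative result inconclusive, so committing to vascular delivery would need support from a driver verified to spare perineurium.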